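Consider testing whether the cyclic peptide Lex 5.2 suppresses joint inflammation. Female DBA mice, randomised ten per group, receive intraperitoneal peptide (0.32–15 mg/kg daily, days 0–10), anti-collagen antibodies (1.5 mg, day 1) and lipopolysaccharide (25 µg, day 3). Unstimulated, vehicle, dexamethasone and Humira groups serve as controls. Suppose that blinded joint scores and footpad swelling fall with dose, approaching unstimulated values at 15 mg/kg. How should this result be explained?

Antibody-induced arthritis relies on complement, Fc receptors and responsiveness to lipopolysaccharide. DBA/1 mice have all three. DBA/2 mice lack C5, but clear disease in your vehicle group would dispose of that concern. Humira was developed against human TNF and is an uncertain benchmark in ordinary mice, so dexamethasone is the safer positive control. That does not affect the comparison of peptide with vehicle.

Because dosing precedes induction, the peptide could also intercept the lipopolysaccharide boost. The top dose is roughly 300 µg per mouse against 25 µg of lipopolysaccharide, which is enough in principle. However, neutralisation would require strong binding in vivo, typically by a cationic, amphipathic molecule, and nothing given suggests that Lex 5.2 is one. Starting treatment after swelling appears would test this.

The likeliest explanation is that Lex 5.2 dose-dependently suppresses the development of joint inflammation, with nearly complete protection at 15 mg/kg. Since the antibodies are supplied ready-made, it probably acts on the innate effector response, such as complement activation, myeloid cell recruitment or cytokine signalling. The result supports preventive efficacy in this model, while leaving the molecular target and activity against established arthritis open.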